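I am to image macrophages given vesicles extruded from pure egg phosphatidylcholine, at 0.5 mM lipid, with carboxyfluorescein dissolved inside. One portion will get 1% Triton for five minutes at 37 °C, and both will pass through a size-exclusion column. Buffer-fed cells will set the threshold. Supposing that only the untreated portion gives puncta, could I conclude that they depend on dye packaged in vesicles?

Macrophage autofluorescence is the obvious concern, but the buffer-fed cells account for that.

What makes me pause is relying on destruction to remove a signal. That fails when something durable still carries the label. With cell-derived vesicles treated briefly with Triton and then labeled with CFSE, fluorescence can stay near the untreated level, perhaps because resistant vesicles or protein aggregates pass through the column.

My sample offers no such refuge. It has no protein to aggregate, and its dye is simply dissolved, with no group for attaching to amines. Fluid phosphatidylcholine bilayers dissolve readily in Triton, here at about thirty detergent molecules per lipid. The released dye is small and will lag behind the vesicle fractions.

I will run the ordinary control and dose equal volumes of matching fractions. If its puncta disappear, I can conclude that the signal depends on encapsulated dye.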